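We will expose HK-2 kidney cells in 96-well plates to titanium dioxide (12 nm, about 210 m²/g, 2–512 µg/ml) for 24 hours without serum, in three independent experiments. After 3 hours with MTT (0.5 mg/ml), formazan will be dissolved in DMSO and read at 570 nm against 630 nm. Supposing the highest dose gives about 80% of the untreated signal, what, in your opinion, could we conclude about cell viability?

Your percentage assumes that treated and untreated wells differ only in how much formazan the cells make. At the top dose, however, they also differ by roughly 50 µg of titanium dioxide, assuming 100 µl per well. Without serum, much of it will agglomerate, settle and stick to or enter the cells. It will resist washing and will not dissolve in DMSO.

Those particles scatter light. Subtracting 630 nm removes a flat background, but scattering by fine titania is generally stronger at 570 nm, leaving a positive remainder that untreated wells lack. As a rough illustration, a particle absorbance of 0.5 with a 10–20% difference between wavelengths leaves 0.05–0.10. Against a control signal of 0.5, that is 10–20 percentage points, as large as your whole effect. A reading of 80% could then conceal a formazan signal of 60–70%.

The particles also offer roughly 100 cm² of surface per well, which could bind dye and lower the reading, while illuminated titania can reduce MTT and raise it. DMSO should recover much of the bound formazan, and darkness limits the photochemistry, so I would rank these below scattering. Still, there is no reason for the errors to cancel, and they would recur in all three experiments.

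I would report 80% of the control MTT signal, without equating it to 80% viability. It suggests limited toxicity, but whether the true loss is negligible, 20% or appreciably greater needs a test. Centrifuge the DMSO extracts and read the clear supernatants in a fresh plate, include particle-treated cells without MTT and cell-free particles with MTT, and check recovery of known formazan mixed with particles. Then confirm with a live/dead cell count, since even a clean MTT decrease can reflect slower metabolism or growth rather than death.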